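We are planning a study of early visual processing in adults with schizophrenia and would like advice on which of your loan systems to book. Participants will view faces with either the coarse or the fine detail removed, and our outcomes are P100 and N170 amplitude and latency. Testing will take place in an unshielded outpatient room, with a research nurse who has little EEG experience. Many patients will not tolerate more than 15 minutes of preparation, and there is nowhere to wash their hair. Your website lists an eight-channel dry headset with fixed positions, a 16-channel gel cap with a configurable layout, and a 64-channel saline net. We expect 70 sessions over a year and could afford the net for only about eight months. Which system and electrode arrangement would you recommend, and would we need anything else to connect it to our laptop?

I'd book the 16-channel gel cap for the full year and fill only the sites you need. Gel gives low, stable impedances, which helps in an unshielded room, and you can put the electrodes where P100 and N170 are largest. Small amounts can be wiped out with a damp cloth, though you should warn patients about some residue.

I would set it up as follows:

1. Record from O1, Oz, O2, PO7 and PO8 for P100, adding P7 and P8 for N170 and Fp1 for blinks. Plan to measure P100 at PO7 and PO8 in both conditions, because fine detail can evoke a negativity that masks it at O1, Oz and O2. This varies between setups, so plot each condition at each site in your pilot data, check for a positive peak, and choose a window that covers both conditions' peaks.
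2. Use Fz as the reference and AFz as the ground. Avoid mastoid references, which shrink N170, and an average reference, which suits such a sparse layout poorly.
3. Sample at 500 Hz or more, aim for impedances below 10 kΩ with passive electrodes, and filter at 0.1 to 30 Hz offline. Present about 100 trials per condition in short blocks.
4. Give the nurse five or so practice sessions on colleagues. Ten electrodes should then take 10 to 15 minutes.

Besides the amplifier's laptop connection and recording software, you'll need stimulus presentation software and a way to send event markers, usually a USB trigger interface. Add a photodiode to measure true screen onset, since latency is an outcome. Send us your laptop model when booking so we can confirm compatibility and what the loan includes. Running on battery and keeping clear of mains cables will reduce hum.

The saline net is the better choice if you can realistically recruit two patients a week for eight months, or if any gel residue is unacceptable. It goes on quickly and leaves hair merely damp, but is more prone to mains noise and drying out. Don't switch systems midway. I'd skip the dry headset, as it is likely to be noisier and its fixed positions may miss PO7, PO8 and the N170 sites.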